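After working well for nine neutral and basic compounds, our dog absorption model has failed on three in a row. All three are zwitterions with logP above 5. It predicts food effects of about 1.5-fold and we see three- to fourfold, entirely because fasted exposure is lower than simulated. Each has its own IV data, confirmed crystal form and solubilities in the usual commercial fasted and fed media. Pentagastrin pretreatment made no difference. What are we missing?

My best bet is that commercial fasted medium overstates what these compounds dissolve in a fasted dog's intestine. Very lipophilic zwitterions have little aqueous solubility between their pKa values, so the measurement mostly reflects partitioning into taurocholate and lecithin. Real fluid has variable phospholipid and also contains fatty acids, which can roughly halve such a compound's fasted solubility, though that needs checking for your compounds and for dogs. Fed predictions could still hold if absorption there is nearly complete or permeability-limited.

Measure solubility in both media with and without oleic acid and cholesterol, with two well-predicted compounds as controls. Start from human levels, respectively 0.53 and 0.027 mg/mL fasted, and 6.5 and 0.72 mg/mL fed. Run the fed media at pH 5, 6.5 and 7, since the shift can reverse with pH. Cross-check in fasted dog intestinal fluid, or diluted dog bile if aspirates are unavailable. Alongside, vary lecithin at fixed bile salt and cover pH 6.5 to 7.5, including canine FaSSIF if you used the human version. A selective drop for the zwitterions supports this explanation. Refit micelle partitioning separately for the standard and supplemented pairs, since the usual equation ignores micelle composition, and simulate both states with each set.

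The next candidate is that the model dissolves drug in the acidic stomach and lets it stay supersaturated. The pentagastrin result argues against high gastric pH as the cause, but fits acid giving no lasting benefit. Check this today by rerunning with gastric dissolution off or immediate precipitation. If the gap closes, confirm with a transfer test and use the measured precipitation rate.

Third, the model may treat micelle-bound drug as diffusing and permeating like free drug, which can flatter absorption at high logP. Use micellar diffusivity, free fraction (unless micelles raise cell permeability) and measured particle size, and enter measured logD and pKa values, since software can mishandle zwitterions. Apply this to both states, because the fed fit must survive. Dissolution and flux measurements on the dosed formulation will show which step is slow.

If none of these explains it, dose one compound fasted as a solution that resists precipitation. Recovered exposure points to solubility or dissolution, while persistently low exposure points to permeability or efflux. Until then, treat predicted food effects for this class as likely underestimates, and check any model change against your nine successes.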